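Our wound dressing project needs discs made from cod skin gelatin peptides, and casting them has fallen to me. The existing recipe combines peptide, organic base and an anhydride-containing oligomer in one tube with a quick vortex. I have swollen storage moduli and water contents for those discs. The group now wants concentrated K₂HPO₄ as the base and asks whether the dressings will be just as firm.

The natural first attempt is to swap the base and keep the single quick vortex. That would probably make phosphate look worse than it is. The concentrated salt throws a white precipitate when it touches the peptide, and with oligomer already there, the network starts forming before the solid has gone. The discs come out soft and uneven.

So I will hold the oligomer back. First I will vortex 160 µL of 37.5% (w/v) peptide with 40 µL of 0.87 M K₂HPO₄ for 30 s or more, until no haze remains. Only then will I add 200 µL of 7% oligomer in DMF, start the clock, vortex for 5 s and fill the mould. I will keep the full dose of base, because protonated amines do not react.

I cannot assume that cod peptides clear as other gelatins do, so a tube without oligomer comes first. I will also cast a test disc, expecting it to take about three times as long to gel, before comparing washed discs with fresh organic-base controls.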